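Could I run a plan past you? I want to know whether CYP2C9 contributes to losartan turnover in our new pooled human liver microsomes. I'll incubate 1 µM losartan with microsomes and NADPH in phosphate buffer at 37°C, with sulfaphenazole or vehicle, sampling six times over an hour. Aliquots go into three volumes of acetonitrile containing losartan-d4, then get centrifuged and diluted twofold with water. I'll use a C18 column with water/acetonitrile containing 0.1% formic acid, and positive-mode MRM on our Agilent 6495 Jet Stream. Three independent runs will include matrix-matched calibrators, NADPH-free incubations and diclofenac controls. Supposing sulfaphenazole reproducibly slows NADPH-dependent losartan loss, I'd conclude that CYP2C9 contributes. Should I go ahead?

Losartan can leave the measured pool through oxidation, conjugation or binding. CYP2C9 and CYP3A4 both oxidize it, so inhibition may be partial, which fits your claim of a contribution. Glucuronidation should be negligible without added UDP-glucuronic acid. Binding to plastic or microsomes should be similar in both arms, and the acetonitrile quench and NADPH-free incubations cover recovery and nonoxidative loss.

The products could conceivably be counted as parent. The carboxylic acid is 14 mass units heavier and is easily distinguished. The aldehyde intermediate is two units lighter, so its chlorine-37 form could enter the losartan transition if they coeluted. However, C18 should ordinarily separate them, and any overlap would hide some loss in the vehicle arm, making inhibition harder to see. Losartan's own isotope contribution to the d4 channel is small and would show in your calibrators.

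Sulfaphenazole might alter ionization, but the deuterated standard should track that, and a constant effect would not change a depletion slope. The injected sample is roughly 38% acetonitrile, which could broaden peaks at large injection volumes but would affect both arms equally. Turnover may be modest over an hour, which would make a negative result less informative without undermining a reproducible positive one. At customary low micromolar concentrations, sulfaphenazole is selective for CYP2C9, and diclofenac provides a check on that enzyme in your pool.

Go ahead as planned. I am confident that reproducible slowing of NADPH-dependent loss would support a CYP2C9 contribution at 1 µM losartan in these microsomes, with little risk of an analytical artifact producing that pattern.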